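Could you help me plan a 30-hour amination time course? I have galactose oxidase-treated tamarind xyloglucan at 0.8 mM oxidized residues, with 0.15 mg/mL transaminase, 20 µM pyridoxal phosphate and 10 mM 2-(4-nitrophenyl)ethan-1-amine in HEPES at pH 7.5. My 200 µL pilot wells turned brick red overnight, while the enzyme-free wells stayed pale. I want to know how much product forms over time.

Run the plate upside down under clear adhesive PCR film. Upright wells give an opaque suspension that is only semi-quantitative, whereas inversion deposits the red solid on the adhesive as a transparent layer.

Seal tightly, record a baseline, and shake inverted at 37 °C and 600 rpm with liquid against the film. At each time point, stand the plate upright, measure 440 nm through the seal, and invert again. Never replace the film, because it carries the signal. Calibrate against identically handled, fully reacted 0.1–1.0 mM pyruvate.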